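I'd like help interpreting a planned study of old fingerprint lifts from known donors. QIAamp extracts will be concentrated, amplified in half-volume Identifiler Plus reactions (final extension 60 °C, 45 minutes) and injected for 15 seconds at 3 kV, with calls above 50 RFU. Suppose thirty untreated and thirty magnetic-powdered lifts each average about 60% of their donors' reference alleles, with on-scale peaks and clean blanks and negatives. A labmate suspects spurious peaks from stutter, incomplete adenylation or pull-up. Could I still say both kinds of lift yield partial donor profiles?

STR typing identifies alleles by fragment length and dye colour, and each of these artefacts appears in a predictable position relative to a real peak. Stutter usually sits one repeat shorter, at roughly 5–15% of the parent's height, though it can be higher with very little template. Incomplete adenylation gives a shoulder or peak one base shorter. Pull-up appears at the same size in another colour, mainly beneath very strong or off-scale peaks.

To undermine your conclusion, these artefacts would have to account for much of the 60% recovery. Your 45-minute final extension gives ample time for adenylation, on-scale peaks keep pull-up small, and routine stutter filters remove most slippage products. All three also need a real amplified parent peak, so they cannot create a profile from nothing. You are counting matches to known genotypes, which means an artefact adds to the score only if it lands exactly on a donor allele that would otherwise be missing. That could occasionally happen when a heterozygote's alleles are one repeat apart, but it is far too limited to explain recovering roughly 15–18 alleles per lift. The clean blanks and negatives also argue against laboratory contamination.

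So yes, you can say that both untreated and magnetic-powdered lifts yield partial donor profiles, averaging about 60% of reference alleles under your conditions. The missing alleles are the dropout expected from small amounts of aged DNA.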